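Indicator cells are meant to count foamy virus infections by lighting up. They respond, however, only when the viral activator Tas is working. Most infected cells can lack that activity, probably because their viral genomes are silent or defective, so the count falls short. In general, detecting an event through an optional consequence loses the cases that skip it.

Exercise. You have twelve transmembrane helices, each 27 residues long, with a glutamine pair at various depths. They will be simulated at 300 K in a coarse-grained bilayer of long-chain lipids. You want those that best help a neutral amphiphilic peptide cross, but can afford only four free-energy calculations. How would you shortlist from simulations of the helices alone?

Solution. A shortlist made without the peptide must rely on a side effect, and will omit good candidates that lack it. Water entry, the tempting choice, is our Tas: it can accompany easier crossing but need not. Relying on it could eliminate the deepest designs. This is only a suspicion here, because the membrane is unusually thick and findings differ between laboratories.

Polar residues near the midplane can lower the barrier by displacing lipid tails while the core stays dry, so count both tails and water against a polyleucine reference. For tails, start with a slab extending 0.5 nm either side of the centre and 2.0 nm around the helix, rechecking those cutoffs for your lipids. Spend three calculations on the strongest tail depleters, and test the ranking by spending the fourth on the wettest remaining design.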